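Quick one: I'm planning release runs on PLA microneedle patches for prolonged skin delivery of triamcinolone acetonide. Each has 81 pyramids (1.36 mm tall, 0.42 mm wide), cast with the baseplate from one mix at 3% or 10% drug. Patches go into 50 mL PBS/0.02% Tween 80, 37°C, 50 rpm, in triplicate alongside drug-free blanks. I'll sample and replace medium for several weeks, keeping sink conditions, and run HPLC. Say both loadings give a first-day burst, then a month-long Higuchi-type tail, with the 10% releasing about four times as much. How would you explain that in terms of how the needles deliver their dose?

The baseplate is cast from the same drug-loaded mix, so it will release into the bath too, although it never enters skin. How much does that matter? Your 81 pyramids total about 6.5 mm³, or roughly 8 mg of material, holding about 0.25 mg of drug at 3% and 0.8 mg at 10%. If the baseplate is, say, 1 cm² by 0.5 mm, it adds 50 mm³, so it holds nearly 90% of the drug and offers about twice the needles' surface area.

That means I couldn't explain those curves as needle delivery. The burst would be surface drug from the whole patch, and the Higuchi-type tail would fit diffusion from PLA, probably mostly out of the baseplate. The fourfold difference broadly follows the 3.3-fold difference in loading. You can't simply scale the curves by volume either, because thin, tapering needles deplete sooner than a slab. Drug-free blanks won't separate the two sources.

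Before starting, I'd cast drug-loaded needles on a drug-free backing, or seal the baseplate so that only the needles contact the medium. Run a sealed, needle-free baseplate to check for leakage, and assay clipped needles by HPLC to establish their dose. If release from the exposed needles exceeds that dose, the backing is contributing. Follow with skin insertion to measure actual delivery, and describe any fully immersed runs as whole-patch release.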